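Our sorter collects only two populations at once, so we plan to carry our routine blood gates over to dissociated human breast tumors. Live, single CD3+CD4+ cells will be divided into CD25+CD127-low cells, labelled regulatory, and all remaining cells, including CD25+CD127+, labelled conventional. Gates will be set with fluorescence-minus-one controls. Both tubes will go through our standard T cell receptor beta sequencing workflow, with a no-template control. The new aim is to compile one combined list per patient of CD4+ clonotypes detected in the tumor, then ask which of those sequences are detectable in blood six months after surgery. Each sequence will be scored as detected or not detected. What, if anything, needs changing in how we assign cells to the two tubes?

Your blood gates work because most conventional CD4+ cells in blood are resting, so CD25 expression with low CD127 is fairly specific for regulatory cells. In a tumor, activated conventional cells can raise CD25 and lose CD127, so I would expect some to enter your regulatory tube. Fluorescence-minus-one controls cannot prevent that, since those cells really do have the phenotype.

What matters is whether this alters your list. Your second gate takes all remaining cells, including CD25+CD127+, so every live, single CD3+CD4+ cell is assigned to one tube or the other. Both tubes are sequenced and the results merged. An activated cell labelled regulatory therefore contributes the same receptor sequence to the same list. The same holds if dissociation weakens CD25 or CD127 staining, which would only move cells between tubes. Loss of CD4 staining could exclude cells, but that happens upstream, and no change to this split would recover them.

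The split could also affect detection if the tubes are sequenced to different depths per cell, or if a rare clone is divided between them. However, any boundary can divide clones, and a biologically purer one would not systematically improve recovery. Unequal depth would distort pooled frequencies, but you are recording only detection, and already limiting the claim to sequences you detect.

Finally, the six-month comparison matches sequences without using their tube of origin. The labels would matter if you asked whether regulatory clones persist more often than conventional ones, but they play no part in the question you have posed.

Nothing needs changing in how you assign the cells. Sort, sequence both tubes and combine the lists as planned.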